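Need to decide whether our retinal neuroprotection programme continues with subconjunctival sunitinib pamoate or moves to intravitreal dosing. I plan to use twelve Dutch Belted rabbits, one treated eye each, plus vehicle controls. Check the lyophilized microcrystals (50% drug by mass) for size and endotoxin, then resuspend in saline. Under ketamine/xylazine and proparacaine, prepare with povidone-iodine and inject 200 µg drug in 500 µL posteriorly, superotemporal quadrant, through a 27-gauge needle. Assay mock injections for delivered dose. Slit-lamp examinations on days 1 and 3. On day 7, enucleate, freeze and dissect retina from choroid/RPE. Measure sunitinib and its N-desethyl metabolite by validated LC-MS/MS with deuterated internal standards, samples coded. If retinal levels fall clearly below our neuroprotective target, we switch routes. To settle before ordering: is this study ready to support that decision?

A low retinal level can only count against the route if the dose stayed where you put it and could be measured. Detection looks comfortable. A rabbit retina weighs roughly 50 to 100 milligrams, so even a hundred-thousandth of the dose would give about 20 to 40 nanograms per gram, within normal LC-MS/MS reach. Melanin will concentrate sunitinib in the choroid and RPE, but pigmented rabbits make that realistic, and frozen dissection limits redistribution into the retina. Day 7 is also reasonable for a poorly soluble salt, since a depot exhausted within a week would offer little as sustained treatment.

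The suspension contains 400 µg of solids in 500 µL, or only 0.8 mg/mL. Sized microcrystals at that concentration are unlikely to block a 27-gauge needle, and your mock injections will reveal losses from settling in the syringe.

The volume is harder to defend. A rabbit globe holds only about 2.5 to 3 mL, and one subconjunctival quadrant comfortably accommodates roughly 100 µL. Half a millilitre can be injected, but it is likely to raise a large, tense bleb that spreads forward and leaks through the needle track. Leakage takes minutes, whereas the crystals need days or longer to dissolve, so escaping fluid would carry undissolved drug into the tears. Much of the remainder could settle away from the posterior sclera. Mock injections measure only what leaves the needle, and the bleb will probably have flattened before the first slit-lamp examination. You could therefore attribute low retinal levels to poor penetration when the depot was never properly placed.

I would make one change before ordering: give the same 200 µg of drug in about 50 µL. That requires 8 mg/mL of solids, which is still under one percent and should inject readily, as your planned mock injections can confirm. I cannot predict the fraction lost at 500 µL, but I am fairly confident that it creates an avoidable risk of abandoning a workable route.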